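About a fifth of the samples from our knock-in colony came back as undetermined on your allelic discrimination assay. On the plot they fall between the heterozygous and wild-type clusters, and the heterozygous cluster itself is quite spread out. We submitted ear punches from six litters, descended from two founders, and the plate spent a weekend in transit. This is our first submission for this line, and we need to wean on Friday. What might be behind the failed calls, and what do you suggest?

My best bet is that an extra copy of the donor, or a rearranged allele, is segregating from one founder. A mouse with two wild-type alleles plus a stray mutant copy falls between the wild-type and heterozygous clusters, and true heterozygotes with extra copies stretch their cluster. A tandem duplication that keeps a normal copy beside the mutant one gives the same intermediate 2:1 ratio. Founders can also transmit several different alleles, including ones with a change under a primer or probe that weakens the mutant signal.

The next possibility is carryover between samples, from the punch or from liquid crossing a loose seal in transit. Uneven DNA quality or an assay that needs tuning for this new line could also spread the clusters. A weekend in transit rarely harms ear punches by itself, and poor samples tend to drift toward the no-template controls.

The quickest check is to match the undetermined samples to pedigree and plate position, so please send us the parents and founder for each litter. Grouping by family suggests a genetic cause, while neighboring wells or consecutively punched animals suggest carryover. We should also rerun those samples with cleaned-up, normalized DNA alongside a sequence-confirmed heterozygote and a wild type. If they join a cluster, the problem was technical.

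Please send fresh punches overnight from the undetermined pups and the parents, in separate tubes, cleaning the punch between animals. If the intermediate position repeats, the next steps are ddPCR for copy number and sequencing with primers outside the homology arms. We should count normal and mutant copies in the control heterozygote too, expecting one of each, because a duplication extending beyond the primers can look correct by sequencing. An unlinked donor copy can be bred out, but for a rearranged locus I would switch to a clean branch of the colony.

Go ahead and wean on Friday by sex, with every pup individually identified. Keep all the undetermined animals, and treat the heterozygous calls as provisional before choosing breeders. Maintain the two founders' descendants as separate lines until each allele is verified.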